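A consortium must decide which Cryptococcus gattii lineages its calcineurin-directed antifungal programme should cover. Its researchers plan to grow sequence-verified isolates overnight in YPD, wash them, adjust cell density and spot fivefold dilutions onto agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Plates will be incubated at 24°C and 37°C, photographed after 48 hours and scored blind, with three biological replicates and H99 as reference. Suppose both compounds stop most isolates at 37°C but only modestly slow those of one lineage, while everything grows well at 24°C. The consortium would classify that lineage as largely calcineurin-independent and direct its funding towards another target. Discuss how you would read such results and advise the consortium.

A spot on these plates tells me whether cells grew with a drug outside them. To infer that calcineurin is dispensable, I also need to know that the drug entered, bound its partner protein and inhibited enough of the enzyme. A fully dependent lineage could look much the same if any of those steps fell short.

General toxicity seems an unlikely explanation for the sensitive isolates, because they grow well with drug at 24°C. Unequal inocula or inherently faster growth should show on the vehicle plates, and inhibition of H99 would confirm that the compounds are active. None of these checks, however, establishes inhibition inside the tolerant lineage.

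Agreement between the compounds is more persuasive. FK506 acts through FKBP12 and cyclosporin A through cyclophilin A, so a defect in one binding protein would not explain both results. But both are large, hydrophobic molecules, and reduced entry or stronger efflux could blunt them together. More abundant calcineurin could do likewise, and sequence verification would not exclude these possibilities. The lineage might also have more thermal headroom, so that residual enzyme activity suffices at 37°C even though complete loss would stop growth. The modest slowing fits partial inhibition as readily as partial dependence. Higher doses might help, but continued growth would remain ambiguous.

I would read the result as reduced susceptibility to these two compounds under these conditions, and advise one addition before funding moves. Delete the calcineurin catalytic subunit gene, CNA1, in representative isolates of that lineage and a sensitive comparator, recover the mutants at 24°C, and test them at 37°C alongside complemented strains. Growth failure rescued by complementation would keep the lineage in scope, whereas robust growth would support independence for thermotolerance, though not necessarily for virulence. I am confident the plates alone cannot distinguish these outcomes, and I think there is a substantial risk of abandoning a valid target.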